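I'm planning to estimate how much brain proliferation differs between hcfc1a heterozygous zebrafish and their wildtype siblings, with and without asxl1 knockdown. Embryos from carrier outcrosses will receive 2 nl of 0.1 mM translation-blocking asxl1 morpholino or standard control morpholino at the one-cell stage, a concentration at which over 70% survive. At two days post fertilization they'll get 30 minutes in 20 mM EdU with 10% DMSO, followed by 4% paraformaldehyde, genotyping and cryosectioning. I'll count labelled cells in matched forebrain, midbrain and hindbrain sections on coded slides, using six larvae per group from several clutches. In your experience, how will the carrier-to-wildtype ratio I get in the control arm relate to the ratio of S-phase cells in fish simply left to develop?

I'll reason this through by following the S-phase cells. They begin in injected embryos, so I wonder whether injury or morpholino toxicity could suppress proliferation and erase the carriers' excess. A proportional reduction cancels in the ratio, so it would have to hit carriers harder or nearly halt division. The dose is 0.2 pmol, roughly 1.7 ng, which is modest for standard control morpholino. Deaths would likewise need to be selective, and early injection losses are unlikely to depend on genotype.

Next, EdU must cross the skin, reach the brain, be phosphorylated and enter DNA. Some stays in the bath, and deep cells may label faintly. The 10% DMSO is stressful, but exposure is brief and siblings should take up label similarly. Thirty minutes leaves little time for labelled cells to divide, migrate or die.

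Fixation then holds the label in place, genotyping needs only tail tissue, and sectioning leaves most cells behind, but matched levels sample both genotypes alike.

I therefore expect your control-arm ratio to be about the same as in undisturbed fish, even if absolute counts are somewhat lower. That makes it a fair baseline for the asxl1 knockdown.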